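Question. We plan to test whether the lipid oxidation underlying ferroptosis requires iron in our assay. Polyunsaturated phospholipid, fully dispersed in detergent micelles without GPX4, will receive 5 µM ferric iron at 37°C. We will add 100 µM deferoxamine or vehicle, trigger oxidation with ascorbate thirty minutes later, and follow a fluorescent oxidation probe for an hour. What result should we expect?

Model answer. Too little chelator is the obvious concern, but deferoxamine binds iron one to one and is in twentyfold excess.

The design pits an added inhibitor against a sudden reaction. That can mislead when a barrier separates the inhibitor from its target, much as deep cells in whole flatworms stain faintly for RNA, possibly because fixed tissue impedes the probes. After rapid, light-driven GPX4 degradation, cells can die despite hours in deferoxamine, probably because it barely crosses their membranes. Findings vary between labs, so those experiments need checking with permeable 2,2′-bipyridyl.

Micelles, however, enclose no watery compartment. The iron and the chelator share one solution, with nothing to keep them apart. Expect deferoxamine to suppress iron-driven oxidation strongly. Run the assay as planned, and read the difference from vehicle as evidence of iron dependence.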